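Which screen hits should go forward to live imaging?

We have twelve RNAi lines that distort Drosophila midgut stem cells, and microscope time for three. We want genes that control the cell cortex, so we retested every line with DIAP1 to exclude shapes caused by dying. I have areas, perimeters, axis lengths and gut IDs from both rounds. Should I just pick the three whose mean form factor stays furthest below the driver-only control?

That ranking could spend your microscope time on whichever lines have the biggest cells. Outlines become more convoluted with increasing area, and DIAP1 can itself add area, so even a fully rescued line may score as a hit. Rebuild the shortlist this way.

1. Image flies expressing only DIAP1 alongside age-matched candidates and controls. Their enlargement is your baseline, and it needs measuring because the effect is not widely documented. Confirm that DIAP1 reduces stem cell loss in the knockdowns.
2. Graph form factor against area by genotype. Where it falls with size, retain an overlapping interval with similar cell areas.
3. Within that interval, rank lines by how far RNAi plus DIAP1 falls below DIAP1 alone, using one median per gut. Check aspect ratios for simple stretching.
4. Favor lines that are about equally deformed with and without DIAP1 and stay near the top when you move the interval.

Subtracting the DIAP1-only mean would leave your original order unchanged, and knockdowns can differ in how strongly shape follows size. Keep the raw scores and cell counts beside the new ranking, since enlargement may be a real function of a hit.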